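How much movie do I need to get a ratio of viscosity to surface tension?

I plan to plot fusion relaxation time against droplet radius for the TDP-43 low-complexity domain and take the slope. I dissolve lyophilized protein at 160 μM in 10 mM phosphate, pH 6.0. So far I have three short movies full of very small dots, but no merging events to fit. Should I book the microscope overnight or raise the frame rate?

Remake the sample at about 40 μM before changing the imaging. Your slope needs real mergers, and this sticky domain, dissolved at high concentration, can stall as tiny droplets that touch without fusing. Less protein can give larger droplets, and dilution may even increase cloudiness, so a faint sample need not be near saturation.

The window is narrow and the evidence for its position is limited. Check 20, 40 and 80 μM at matched pH and age, choose the one where contacts most often merge, and fit only pairs that round up completely.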